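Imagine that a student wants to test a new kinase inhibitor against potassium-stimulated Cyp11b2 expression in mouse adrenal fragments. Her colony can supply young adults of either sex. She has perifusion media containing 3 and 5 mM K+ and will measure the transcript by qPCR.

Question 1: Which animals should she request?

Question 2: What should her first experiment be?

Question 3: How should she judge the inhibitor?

Answer 1: She should request females. Ninety minutes at 5 mM raises their fragments' Cyp11b2 mRNA about twofold, whereas male fragments show no detectable increase. Taking whichever mice are spare would dilute the response, and taking only males for hormonal consistency could remove it altogether.

Answer 2: She should demonstrate induction in her own colony with no inhibitor present. Each mouse contributes one gland for the 5 mM challenge and one that remains at 3 mM. With ΔCt defined as target Ct minus reference Ct, the animal's fold change is 2^(−[stimulated ΔCt − control ΔCt]). She should expect a difference near one cycle. If nothing responds, the preparation needs attention before any drug result can be read.

Answer 3: She should compare those paired fold changes among vehicle, inhibitor, and 10 nM tacrolimus groups, treating for 60 minutes beforehand and throughout stimulation. Tacrolimus abolishes the rise and so marks complete blockade. She should call her compound inhibitory only if vehicle-treated female tissue induces and compound-treated tissue induces clearly less.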